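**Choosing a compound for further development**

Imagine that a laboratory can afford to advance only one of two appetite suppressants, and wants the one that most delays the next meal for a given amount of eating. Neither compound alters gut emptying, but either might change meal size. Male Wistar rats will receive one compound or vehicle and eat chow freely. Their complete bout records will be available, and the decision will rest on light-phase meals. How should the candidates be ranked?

The ranking depends on how intake is allowed for. The customary satiety ratio divides the first interval by the first meal's size. In freely fed male Wistar rats on chow in the light phase, it mispredicts waits across a wide range of meal sizes, so a compound that merely changes meal size could be ranked wrongly. Gut fullness calculated from all bouts predicts those waits better.

Set each rat's fullness x to zero after a long pause. Then step through its bouts:

x_start = max(0, √x_previous_end − k × gap/2)²

x_end = x_start + grams eaten

The gap is the time since eating stopped, in seconds, and k is 0.00055. Pool the light-phase meals within each treatment and fit interval = a + b × fullness at meal end. Choose a fullness observed in all three groups, and read off each predicted interval. The better candidate is the one with the longer predicted delay relative to vehicle.

A student might ask, "How much can I trust that, and what if it doesn't work on our records?"

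Expect individual waits to scatter widely, and do not assume the advantage extends to darkness or refeeding. Repeat the ranking at 0.5 and 1.5 times k. If it changes, measure the time T for x grams to clear and use k = 2√x/T. If fullness predicts poorly, compare it with the ratio and a meal-size line with an intercept, using controls withheld from fitting. Use the simplest of the best performers, and if none beats guessing the mean interval, judge the compounds on intervals and meal sizes separately.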